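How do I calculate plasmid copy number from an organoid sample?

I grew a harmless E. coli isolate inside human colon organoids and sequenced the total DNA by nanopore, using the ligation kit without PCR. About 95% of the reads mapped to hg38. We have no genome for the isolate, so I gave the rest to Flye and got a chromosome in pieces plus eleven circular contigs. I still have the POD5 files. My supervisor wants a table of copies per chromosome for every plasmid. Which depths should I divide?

Accepted answer

Normally you would divide each circle's depth by the chromosome's, but your circles may not all be plasmids. Human repeats that escape hg38 can assemble into convincing rings, and you would be reporting their copy numbers.

First rebuild from reads bearing Dam adenine methylation, which human DNA lacks and which you can call without your isolate's genome. Rerun the POD5s through a 6mA model, preserving MM/ML tags, and remove matches to a complete human reference. Within each leftover read, classify Dam sites as methylated (probability above 0.8) or unmethylated (below 0.2). Try demanding three classified sites, half or more methylated, and make sure human reads almost never qualify. Assemble those, accepting circles that are methylated and match no human repeats.

Support for this filter is limited, so compare against your current assembly and one from equally many random non-host reads. Check the rejects for tiny plasmids, and confirm those by PCR.

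Finally, map the unfiltered reads to the human and new bacterial genomes together, because filtering penalises short molecules. Divide each plasmid's median depth by the chromosome's, remembering that ligation libraries underrepresent small plasmids.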